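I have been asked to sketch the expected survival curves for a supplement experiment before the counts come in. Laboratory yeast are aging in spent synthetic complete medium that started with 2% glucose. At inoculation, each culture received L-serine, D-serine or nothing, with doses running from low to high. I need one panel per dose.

My instinct is to draw D-serine on top of untreated, since it cannot replace the nutrient. But excluding one mechanism leaves others open, and D-serine does prolong survival at higher doses. I will draw L > D ≈ untreated at 5 mM and L > D > untreated at 10–30 mM, holding the D benefit level across that range. The evidence covers only one strain and medium, so when the counts arrive I will check D minus untreated and L minus D at every dose, using mean lifespans and confidence intervals.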